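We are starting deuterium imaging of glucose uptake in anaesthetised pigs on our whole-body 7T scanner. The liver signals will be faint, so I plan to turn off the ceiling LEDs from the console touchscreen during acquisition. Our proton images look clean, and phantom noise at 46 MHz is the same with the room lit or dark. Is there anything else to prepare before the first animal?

Test with the lighting breaker off. The touchscreen may leave the LED drivers energised, so both your recordings could contain the same interference. Have facilities identify the breaker, possibly in the technical room, and confirm that you may switch it without affecting safety systems or anaesthetic monitoring. With the RF door closed and gain and bandwidth fixed, repeatedly record phantom noise without transmitting: lights on, touchscreen off and breaker off. Judge the first two against the third, since the benefit depends on your room. Unless touchscreen-off is equally quiet, scan every pig with the breaker off.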